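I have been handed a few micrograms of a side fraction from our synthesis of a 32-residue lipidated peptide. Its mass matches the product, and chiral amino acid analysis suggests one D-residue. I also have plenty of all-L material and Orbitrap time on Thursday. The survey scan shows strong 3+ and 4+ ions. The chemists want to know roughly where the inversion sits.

Precursor charge comes first, and I will isolate 4+. Less mobile protons make 3+ tempting, but it can fragment well and reveal no site. I will collect replicate HCD spectra of both materials, divide each intensity by the matched-fragment total, and subtract the reference. The strongest significant gain in a y(n)²⁺ ion points to residue 32 − n or the one before, so I will report about three residues. Evidence for this is thin, so I should confirm with a synthetic epimer. A flat profile leaves the question open, since sites near the termini can stay hidden.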